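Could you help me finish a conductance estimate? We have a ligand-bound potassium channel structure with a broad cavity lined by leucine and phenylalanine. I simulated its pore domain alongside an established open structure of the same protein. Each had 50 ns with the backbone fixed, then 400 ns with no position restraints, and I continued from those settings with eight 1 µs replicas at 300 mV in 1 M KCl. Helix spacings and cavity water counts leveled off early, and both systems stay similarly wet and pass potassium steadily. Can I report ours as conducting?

Yes. A broad, greasy cavity can give a misleading current when the backbone stays restrained during production, because the inner helices cannot draw together and expel water. Your restraints ended after the first 50 ns. The pore was free to tighten, reached a plateau and stayed as wet as the control, so you can analyze the trajectories you already have.

1. Count complete potassium passages in each replica, subtracting reverse passages to obtain N. Take care that jumps across the periodic boundary are not counted as trips through the pore.
2. Calculate I = Ne/t, where e is the elementary charge and t is the time analyzed.
3. Confirm that the applied field multiplied by the box height equals 300 mV, then divide the current by that voltage to obtain conductance.
4. Report the mean and standard error over the eight replicas for each structure, together with the cavity water counts.

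If the currents are comparable, describe your structure as conducting like the open reference under these conditions. Emphasize that comparison, since absolute conductance depends on the force field.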